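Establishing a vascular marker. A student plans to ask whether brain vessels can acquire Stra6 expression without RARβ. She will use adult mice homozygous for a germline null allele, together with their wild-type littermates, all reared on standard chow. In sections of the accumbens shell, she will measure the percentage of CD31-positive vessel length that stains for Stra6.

Residual staining can mislead when a receptor is removed after its target is already expressed. Tamoxifen deletion of endothelial RARγ in chow-fed mice, for example, leaves considerable Stra6 in accumbens vessels, although early induction largely requires that receptor. Such experiments call for withholding vitamin A until after deletion.

These mice, however, have lacked RARβ since conception. Any Stra6 in their vessels arose without it, so specific staining does show that expression can be established in its absence. The student should keep the chow, stain both genotypes together and compare coverage directly.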